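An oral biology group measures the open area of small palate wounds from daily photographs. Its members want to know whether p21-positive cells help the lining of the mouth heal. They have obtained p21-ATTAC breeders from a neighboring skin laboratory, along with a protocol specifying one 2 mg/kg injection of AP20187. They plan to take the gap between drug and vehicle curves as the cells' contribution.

Roughly, gap = fraction killed × contribution remaining at injection. A zero gap therefore cannot by itself show that the cells are dispensable.

The first factor probably depends on caspase supply, which one transgene copy may leave inadequate. Hence breed confirmed homozygotes, and question dosage whenever heterozygotes show nothing.

The second shrinks quickly in skin, where stored mRNA starts yielding p21 around 90 minutes after injury. Hence inject just before wounding and compare days 1–3.

Skin findings are inconsistent across labs and may not transfer to palate, so check early p21 protein and 24-hour depletion in each tissue layer.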